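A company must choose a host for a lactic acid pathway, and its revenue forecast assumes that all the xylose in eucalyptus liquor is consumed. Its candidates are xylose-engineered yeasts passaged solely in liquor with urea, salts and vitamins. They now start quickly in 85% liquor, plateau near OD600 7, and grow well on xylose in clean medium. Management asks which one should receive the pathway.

Question 1. Should the fastest starter get it?

Measure its residual xylose in liquor first. Xylose is consumed last, so poorly nourished lines can evolve tolerance without ever reaching it.

Question 2. What if every candidate leaves xylose?

Evolve again, giving most lines 10 g/L yeast extract so that they grow through the xylose phase. Restart passages at OD600 0.1 or less.

Question 3. How is the host then chosen?

Screen in concentrated liquor with the cheap supplements, prioritizing xylose removal and biomass. Only some enriched isolates perform without extract.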